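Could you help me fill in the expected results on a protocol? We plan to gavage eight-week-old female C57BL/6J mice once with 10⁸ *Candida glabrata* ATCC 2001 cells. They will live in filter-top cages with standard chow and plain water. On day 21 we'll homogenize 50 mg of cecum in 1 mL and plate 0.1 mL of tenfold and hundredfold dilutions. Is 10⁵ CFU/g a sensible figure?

Your yeast will be entering a habitat that is already occupied. A newcomer facing established competitors usually stays scarce, so figures that suit a depleted community tend to be too high.

Here the competitors are gut bacteria that no antibiotic has thinned. Such mice can carry *C. glabrata* for three weeks at about 10³ CFU/g of cecum, a hundredth of your figure. Your tenfold dilution would average half a colony per plate, and you could discard a working model. Even that level comes from one facility. Elsewhere, similar doses can become undetectable in 2–6 days, for unknown reasons.

Write "about 10³ CFU/g, with clearance possible", and pilot it on plain water across several cages, with separately housed saline controls. Plate undiluted homogenate, which gives a detection limit of 200 CFU/g, and add plates if counts are sparse. Follow each mouse's stool through the three weeks. Accept the model if most mice plateau and are still positive on day 21 while the controls stay negative.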